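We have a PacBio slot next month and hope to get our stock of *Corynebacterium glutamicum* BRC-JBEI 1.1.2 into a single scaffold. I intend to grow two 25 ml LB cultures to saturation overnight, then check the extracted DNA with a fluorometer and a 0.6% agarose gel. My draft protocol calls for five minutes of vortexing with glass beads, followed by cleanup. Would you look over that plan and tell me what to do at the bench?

Replace the bead step, which may break your DNA to under 10 kb or so. For your isolate and medium, a Zymolyase and mixed-detergent lysis gives DNA of single-scaffold quality. Don't be put off by the yeast enzyme label. Your cells lack its glucan substrate, and the recipe works regardless.

Make 2 ml of buffer per pellet, with final concentrations of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A, 2% (w/v) SDS, 2% (v/v) Triton X-100 and 2% (v/v) Tween-80. Add 30 units of Zymolyase 100T to each, so you need 4 ml and 60 units altogether. Include every component, because simpler detergent treatments can leave the DNA trapped.

Warm the resuspended cells to 50°C for 30 minutes, then move them to 37°C for 3 hours and swirl occasionally. They should turn noticeably viscous. Follow with phenol:chloroform:isoamyl alcohol and an isopropanol precipitation.

Your gel should show fragments somewhere around 20 kb, although reads may be considerably shorter. Keep the slot and prepare both cultures this way.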